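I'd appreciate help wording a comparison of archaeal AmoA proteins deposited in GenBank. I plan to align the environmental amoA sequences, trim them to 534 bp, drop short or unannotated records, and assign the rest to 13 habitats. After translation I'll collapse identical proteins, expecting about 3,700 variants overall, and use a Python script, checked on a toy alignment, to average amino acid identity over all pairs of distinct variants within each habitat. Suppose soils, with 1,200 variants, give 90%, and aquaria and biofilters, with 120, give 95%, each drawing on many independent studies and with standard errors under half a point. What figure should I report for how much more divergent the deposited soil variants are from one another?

Divergence is 100% minus identity, giving 10% for soils and 5% for aquaria and biofilters. Over 178 residues, that is roughly 18 versus 9 differences per pair.

Could soils look more divergent just from having ten times as many variants? Sampling more raises the number of variants found, but a pairwise mean has no such built-in increase. Random subsets of 120 soil variants would still average 90% identity. Both sets span many studies, and the five-point gap far exceeds the standard errors.

Report that the deposited soil variants are **about twice as divergent from one another: 10% versus 5% mean pairwise amino acid difference, a gap of five percentage points.**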